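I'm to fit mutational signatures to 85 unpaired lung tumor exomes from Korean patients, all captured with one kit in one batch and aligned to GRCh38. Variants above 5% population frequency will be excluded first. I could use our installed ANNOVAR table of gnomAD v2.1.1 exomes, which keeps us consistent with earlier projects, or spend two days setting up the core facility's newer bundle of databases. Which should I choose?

Batch differences are the standard fear with signatures, but there is only one kit and one batch.

What bothers me is that I'm defining the signal by subtraction. Anything left off the list being subtracted gets counted as signal, however abundant it is in the background. I'd like to think that any big database knows every common coding allele, but v2.1.1 on GRCh38 lacks some entirely, probably in part because of liftover and indel calling. Those inherited variants would enter my spectra, dilute the real signatures, and be credited to processes acting in the tumors. Consistency would only repeat that error.

So I'll take the bundle, since v4.0 exomes can remove roughly a quarter more variants in a pipeline like ours. I'll make sure that it includes current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Korean panel, and exclude normalized calls above 5% in any of them, using ancestry-matched frequencies. Blanks will stay marked as unknown. To connect with earlier projects, I'll annotate identical calls with both releases and report the percentage gain in removals. Rarer inherited variants will still remain, so I'll label the signatures provisional.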